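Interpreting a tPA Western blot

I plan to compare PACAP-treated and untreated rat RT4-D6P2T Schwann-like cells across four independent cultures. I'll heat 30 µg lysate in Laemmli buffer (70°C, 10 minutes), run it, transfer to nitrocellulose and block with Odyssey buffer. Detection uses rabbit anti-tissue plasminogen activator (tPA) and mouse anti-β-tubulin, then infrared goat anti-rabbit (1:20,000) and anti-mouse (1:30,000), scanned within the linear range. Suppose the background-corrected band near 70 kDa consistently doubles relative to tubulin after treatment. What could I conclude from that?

Indirect Western detection relies on the sample containing little that the secondary antibodies recognise directly. This can fail in blood-containing tissue or immunoprecipitates, where immunoglobulin is abundant. Here, anti-mouse antibody could in principle recognise rat IgG heavy chain near 50 kDa and distort the tubulin signal. However, a Schwann-like line makes no immunoglobulin, and washed cells retain little serum. Heavy chain would also run well below tPA. To create the doubling, a directly bound protein would have to migrate near 70 kDa, give substantial signal and respond to PACAP, which is an unlikely combination. Constant nonspecific signal in that band would instead shrink the apparent increase.

Reading a lysate blot as total production also assumes that the protein stays in the cell. Because tPA is secreted, the lysate reflects the balance of synthesis, release and degradation. This limits the mechanistic interpretation without undermining the measurement.

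With the expected band size, linear detection and agreement across four cultures, the reasonable conclusion is that PACAP roughly doubles cell-associated tPA protein relative to β-tubulin under these conditions. Claims about transcription, secretion or enzymatic activity would need their own measurements.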